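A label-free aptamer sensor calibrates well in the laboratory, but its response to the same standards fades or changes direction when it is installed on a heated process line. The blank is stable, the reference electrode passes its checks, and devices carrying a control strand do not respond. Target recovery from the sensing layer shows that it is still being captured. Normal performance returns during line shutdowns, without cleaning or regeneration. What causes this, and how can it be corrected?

Heat is most likely changing the aptamer's switching. It still captures target, but probably starts from a different unbound shape when warm. If that resembles the bound shape, the signal fades, and if binding now extends a layer it used to compact, or vice versa, the signal reverses. Cooling restores the original fold, hence the recovery during shutdowns.

Confirm this by running standards in process fluid from room to line temperature and back in roughly 5 °C steps, recording the signed change from each temperature's blank. If heat alone doesn't reproduce it, check for pH or salt changes during operation. For electrochemical readout, also sweep the frequency when hot, because faster electron transfer can reverse a redox response, and retuning may be enough.

The simplest correction is a cooled sidestream held at the calibration temperature. For inline use, a strong reversed response can be calibrated if it keeps its sign across the line's temperature range. Otherwise, adjust stem stability or reselect for switching throughout that range. Temperature compensation works only where a useful response remains, and cannot rescue readings near the reversal point.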